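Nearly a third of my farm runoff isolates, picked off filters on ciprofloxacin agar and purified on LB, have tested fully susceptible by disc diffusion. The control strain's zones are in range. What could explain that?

My best bet is that those isolates were never resistant and survived on the filter. Crowding, sediment or poor membrane contact can reduce exposure to ciprofloxacin, and purifying on plain LB then lets a susceptible survivor or neighbour take over.

Your selection concentration matters too. If it was around 0.06 to 0.25 mg/L, low-level resistance becomes the leading explanation, since Enterobacterales with qnr genes or a single gyrA mutation can grow there yet test susceptible. The third possibility is weak plates, from a stock error, poor mixing or light exposure. Your disc control doesn't check those. Losing resistance on LB is less likely, as substantial ciprofloxacin resistance is usually chromosomal and stable.

To separate these, spot dilute suspensions of about ten isolates and E. coli ATCC 25922 onto the original batch, fresh ciprofloxacin agar and LB. Control growth on the original batch means faulty plates. Isolates growing only on LB suggest carryover, while growth on fresh selective agar suggests reduced susceptibility. Confirm that with MICs against the epidemiological cut-off (0.06 mg/L for E. coli), identifying the species first so you apply the right criteria.

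Next time, filter smaller volumes, pick well-separated colonies, purify on agar at the selection concentration and freeze stocks from those plates. If you kept the filters, repick from them that way.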